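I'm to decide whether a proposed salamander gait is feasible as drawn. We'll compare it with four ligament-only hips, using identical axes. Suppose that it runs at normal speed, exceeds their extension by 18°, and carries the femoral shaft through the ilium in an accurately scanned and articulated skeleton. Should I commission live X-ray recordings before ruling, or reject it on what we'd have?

A coordinate mismatch would be anyone's first thought, but the axes are identical.

This does look like condemning a motion because a small sample never displayed it. Such samples can miss real extremes, and that matters whenever the verdict hangs on where their edge lies. A walking salamander can apparently go about 20° beyond cadaver hip extension, for reasons still unknown, so 18° alone wouldn't persuade me.

But the shaft passes through the ilium. Our four hips may well understate living mobility, and it would make no difference, since neither slacker ligaments nor greater torque lets two bones occupy one space. Live recordings couldn't rescue that pose.

I'll reject the gait as drawn, without further recordings. My report will show the offending frame and give bone interpenetration as the reason.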